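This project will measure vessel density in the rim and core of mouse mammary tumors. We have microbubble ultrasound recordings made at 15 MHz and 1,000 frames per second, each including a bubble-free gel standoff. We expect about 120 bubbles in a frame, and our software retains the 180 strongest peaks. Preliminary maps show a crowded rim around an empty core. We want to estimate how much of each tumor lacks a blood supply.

Before scoring any core as unperfused, we will repeat the reconstruction with the 180-peak limit removed and everything else fixed. Allowing more peaks than bubbles offers no guarantee, because clutter and noise probably outrank weak core echoes and can displace them all. Connected core vessels that stand out from the gel background will identify the emptiness as a processing artifact.

That rerun will contain false localizations, so densities will come from a separate reconstruction:

1. We will align frames by phase correlation and apply singular value decomposition to blocks of about 800, discarding tissue components up to the curve's first inflection.
2. We will subtract the standard deviation of gel intensity from all intensities, after confirming that the gel represents noise at tumor depth.
3. We will split positive and negative temporal frequencies and localize each set with a Gaussian model, without a binding limit.
4. We will link positions by optimal assignment and require 10 consecutive frames per track.

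The gel should end up nearly empty. This approach has limited support, drawn from eye imaging, so we will inspect the paired maps for every tumor.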